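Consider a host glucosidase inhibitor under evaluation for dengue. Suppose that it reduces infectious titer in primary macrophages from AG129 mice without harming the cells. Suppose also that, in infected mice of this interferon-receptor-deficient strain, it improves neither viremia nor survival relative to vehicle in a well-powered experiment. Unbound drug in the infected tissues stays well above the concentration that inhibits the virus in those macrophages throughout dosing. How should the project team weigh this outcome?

The outcome should count against the compound. A negative result in an immune-deficient mouse calls for special care when a drug acts on the host and might be inactive in that strain's cells. Trifluoperazine illustrates the problem, as it suppresses dengue in wild-type macrophages but not in those from AG129 mice. When a candidate shows that pattern, efficacy is left open until it can be examined in an interferon-competent system.

Here, however, the inhibitor already works in primary target cells from the very strain used for the efficacy test. Their viability rules out cell death as the source of the lower titer. Adding wild-type macrophages would not change the interpretation, since AG129 cells are evidently capable of responding.

The remaining checks are the ordinary ones. The experiment has a vehicle control and enough power to detect a useful benefit, and free drug in the relevant tissues exceeds the active concentration throughout treatment. The compound has therefore had a fair test. The team should record a negative efficacy result and deprioritize it.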